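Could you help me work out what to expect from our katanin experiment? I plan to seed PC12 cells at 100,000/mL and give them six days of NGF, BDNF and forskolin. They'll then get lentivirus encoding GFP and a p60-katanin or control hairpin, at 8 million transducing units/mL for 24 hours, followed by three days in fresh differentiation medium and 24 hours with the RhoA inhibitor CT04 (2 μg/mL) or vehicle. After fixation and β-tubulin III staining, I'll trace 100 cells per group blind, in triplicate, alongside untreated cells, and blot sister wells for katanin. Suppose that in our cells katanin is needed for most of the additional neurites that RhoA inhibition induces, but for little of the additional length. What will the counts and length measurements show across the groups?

I'll follow the neurites from their origin to the tracing. After six days of differentiation, the cells already have processes built with normal katanin. The hairpin then has about four days to deplete the protein before CT04 arrives, so I expect it mainly to affect new sprouting, with existing neurites carried through into the final counts.

Could infection itself add or remove neurites? The dose is roughly 80 units per seeded cell at equal volumes, and less after proliferation, so some stress is possible. But both hairpin groups get the same exposure and three days of recovery, and each has its own vehicle comparison. Infection would have to nearly abolish the CT04 response to obscure the result. That seems unlikely, and the untreated cells will reveal any baseline shift.

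Next, some cells may escape transduction or retain katanin, and these would still sprout. At this dose I expect that to soften the effect without erasing it, particularly if GFP-positive cells are traced. The blot averages over the whole well, so it may understate their knockdown.

Fixation and tubulin staining should preserve established neurites similarly across groups, leaving the question of how length is tallied. Total length includes whatever the new sprouts contribute, while short sprouts pull down the mean per neurite. Since your supposition is that little of the added length needs katanin, these should be modest effects, and longest-neurite length largely avoids them.

I therefore expect control-hairpin cells given vehicle to resemble untreated cells, and CT04 to increase both their neurite number and length. Katanin-knockdown cells given vehicle should be near baseline, although your supposition doesn't fix that. With CT04, their counts should rise only slightly above their own vehicle group, staying well below CT04-treated controls, while their length should increase almost as much as it does in controls.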